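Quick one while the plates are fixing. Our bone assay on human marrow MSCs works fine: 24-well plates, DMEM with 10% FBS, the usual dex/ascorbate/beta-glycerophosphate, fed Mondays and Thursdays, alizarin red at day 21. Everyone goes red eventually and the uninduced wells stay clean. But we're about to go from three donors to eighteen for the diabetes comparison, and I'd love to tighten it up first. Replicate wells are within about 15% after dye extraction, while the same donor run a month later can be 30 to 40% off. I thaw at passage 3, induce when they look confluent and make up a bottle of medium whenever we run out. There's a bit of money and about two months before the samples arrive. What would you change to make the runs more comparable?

I'd standardise the serum and the cell density at induction first. Your replicates are reasonable, so the gains are between runs. Test two or three FBS lots on your current donors, then buy enough of one for the whole study.

Replace "looks confluent" with a count and a clock: seed 20,000 cells/cm² and induce 48 hours later. Keep the recovery after thawing fixed, and record population doublings, since passage 3 means different things in different donors.

Make complete medium weekly, adding supplements on feeding day from single-use frozen aliquots. If you use plain ascorbate, switch to the more stable ascorbate-2-phosphate at 50 to 200 µM.

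Consider replacing beta-glycerophosphate with 3 mM sodium phosphate, pH 7.4. Beta-glycerophosphate relies largely on the cells' alkaline phosphatase, so the phosphate dose varies with donor and culture age. The swap doesn't help in every lab, so run both on your current donors first, comparing repeatability and checking that cell-free wells stay clean.

Bank about twenty vials of one donor and include it in every run to reveal drift. Balance diabetic and control donors within each batch, run each twice from separate thaws, and analyse with run as a blocking factor and donor as your n.

Since everyone goes red eventually, add a day 14 plate to catch differences that plateau later. Fix the stain pH at 4.1 to 4.3, include a dye standard curve, and measure DNA in parallel wells. Filling the outer wells with PBS reduces evaporation.

You have time for two staggered rehearsals. If they still differ by over 20% or so, try a calcium assay on acid extracts to see whether the staining is responsible.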